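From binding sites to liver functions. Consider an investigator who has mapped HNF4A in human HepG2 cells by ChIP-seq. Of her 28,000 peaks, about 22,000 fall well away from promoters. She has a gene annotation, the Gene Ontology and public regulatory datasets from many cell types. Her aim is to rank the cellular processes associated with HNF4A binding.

Two simple approaches each lose information. Choosing the nearest gene overlooks enhancers that act across intervening genes. Accepting only documented enhancer targets throws away genuine binding signal, because much of the regulatory genome has no recorded partner. Links become reliably useful for enrichment when proximity fills their gaps.

The investigator should therefore divide the entire genome into three classes. Sequence within 5 kb of a transcription start site belongs to the nearest gene. Outside those windows, pooled DNase and CAGE enhancers belong to every gene connected to them by direct ChIA-PET contact or by correlated CAGE or DNase activity. These elements retain their original edges, as stretching them to 1 kb is usually counterproductive. All other sequence, including enhancers without a partner, belongs to the gene whose start site is nearest. This third class preserves the sensitivity of the analysis.

She then assigns her peaks accordingly and applies a test that allows for each gene's total assigned length, such as Poly-Enrich. Claims about particular enhancers would require stricter evidence from liver cells.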